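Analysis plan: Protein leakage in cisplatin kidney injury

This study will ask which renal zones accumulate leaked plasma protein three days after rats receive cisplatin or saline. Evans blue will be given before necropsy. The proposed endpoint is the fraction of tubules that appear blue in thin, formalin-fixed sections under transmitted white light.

This endpoint relies on brightfield detection of dye in thin fixed tissue, which misses leak in clamped and reperfused rat kidneys, even dark blue ones. Cisplatin injury therefore warrants a check.

Adjacent sections from a blue treated kidney and a saline control will be left unstained, immunostained for albumin, or processed without primary antibody. Dye scores will be accepted only if they match specific staining. Our default endpoint will be the percentage of tubules per zone with luminal or diffuse cytoplasmic albumin, a workable readout after clamping, though not proven superior on matched sections.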